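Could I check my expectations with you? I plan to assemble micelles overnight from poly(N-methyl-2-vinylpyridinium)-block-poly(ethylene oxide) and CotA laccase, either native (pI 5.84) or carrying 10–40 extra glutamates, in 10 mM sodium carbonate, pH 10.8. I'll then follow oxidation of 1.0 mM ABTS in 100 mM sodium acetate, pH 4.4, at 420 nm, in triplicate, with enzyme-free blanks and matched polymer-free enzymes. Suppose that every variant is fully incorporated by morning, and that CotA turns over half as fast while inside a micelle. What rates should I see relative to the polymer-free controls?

Half the control rate would follow if the micelles survived the assay, so would they? They hold together because CotA is strongly negative at pH 10.8 and the polymer is permanently positive. At pH 4.4, native CotA is below its pI and turns positive. Extra glutamates help little, since they are roughly half protonated there, leaving even the longest variant around neutral at best. The stronger buffer and anionic ABTS weaken any remaining binding, and such complexes usually dissociate quickly. Light scattering in assay buffer would check this.

You'll most likely be assaying released enzyme, so expect rates close to the polymer-free controls for every variant, with the twofold slowdown hidden.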